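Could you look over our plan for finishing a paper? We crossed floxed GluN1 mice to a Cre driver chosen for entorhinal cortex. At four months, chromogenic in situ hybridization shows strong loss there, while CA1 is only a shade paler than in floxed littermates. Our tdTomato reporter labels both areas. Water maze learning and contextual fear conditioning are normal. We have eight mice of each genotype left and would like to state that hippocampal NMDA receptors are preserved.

Use those mice to score individual CA1 neurons before making that claim. Cre has been active there, and about half the cells could lack NMDA currents despite your results. Chromogenic staining is nonlinear, expressing cells probably hide deleted neighbors, and the remainder may support both tasks. Counting tdTomato cells can overstate loss, since labeling takes one recombination event and knockout takes two.

1. Record spontaneous excitatory currents from both genotypes at four months, near −77 mV, in magnesium-free solution with 15 µM glycine and GABA receptor blockers.
2. Add 20 µM NBQX. A cell is positive if slow events persist and then disappear in 50 µM D-AP5. It is negative if it had clear, exclusively fast events that NBQX eliminated.
3. Confirm that essentially all floxed control cells are positive.
4. Report negative cells over cells tested, with the mouse count and an exact binomial interval, allowing for clustering within mice.

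Evidence for so much hidden loss is thin, so only your recordings can give your line's fraction. Describe the behavior separately as preserved task performance.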